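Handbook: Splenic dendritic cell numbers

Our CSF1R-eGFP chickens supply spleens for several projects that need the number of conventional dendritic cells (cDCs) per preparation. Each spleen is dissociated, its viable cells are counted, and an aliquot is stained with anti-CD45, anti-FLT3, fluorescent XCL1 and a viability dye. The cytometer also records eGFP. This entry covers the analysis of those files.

1. Draw a broad leukocyte scatter gate, then select singlets, so that each event represents one cell.
2. Keep live CD45-positive cells. XCL1 detects XCR1, but it also sticks to dead cells.
3. **Carry these cells forward whatever their eGFP signal.** Starting with green cells seems sensible because cDCs express CSF1R. However, roughly a fifth show little or no eGFP despite equal surface CSF1R, and would be lost.
4. Plot FLT3 against XCL1 and gate the FLT3-high XCR1-positive cluster. Use a fluorescence-minus-one control for XCR1. Cut FLT3 at the bright cluster's lower edge, since weaker staining includes macrophage-like cells.
5. Divide the gated events by live singlet events and multiply by viable cells recovered. This scales the total to the whole preparation.
6. Now inspect eGFP within the cDCs, using a non-transgenic bird to define background. If there is no negative or low minority, look for a leftover eGFP gate or acquisition threshold.
7. Measure that minority in every bird. The rough figure rests on limited evidence and cannot serve as a correction factor.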